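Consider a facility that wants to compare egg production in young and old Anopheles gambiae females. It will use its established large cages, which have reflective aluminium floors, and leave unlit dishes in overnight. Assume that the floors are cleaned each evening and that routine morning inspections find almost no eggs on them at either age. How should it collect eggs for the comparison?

Dish counts reflect production only when nearly all eggs reach the dish.

When does that fail? Laboratory Anopheles gambiae often lay on the reflective aluminium floors of large cages when dishes are unlit. Dimly lighting the dish overnight may then reduce the loss.

Which detail decides this case? The cleaned floors are almost free of eggs each morning in both age groups, leaving nothing for a lamp to remedy.

What should the facility do? It should continue collecting in darkness and compare young and old females by their dish counts.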